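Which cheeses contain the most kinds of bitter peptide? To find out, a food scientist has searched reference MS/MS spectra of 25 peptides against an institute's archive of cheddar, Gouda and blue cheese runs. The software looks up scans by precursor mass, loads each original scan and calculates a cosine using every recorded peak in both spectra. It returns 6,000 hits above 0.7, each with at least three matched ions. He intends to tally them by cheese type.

Each score arises from pairing fragment peaks and calculating Σ(aᵢbᵢ)/√(Σa² × Σb²) from their intensities. Unpaired peaks enlarge only the denominator, so dropping them raises the score. Hits from indexes that compare simplified spectra therefore need rescoring on raw data before counting.

Here the lookup only selects scans, and scoring uses every recorded peak. There is nothing to restore, so he can use the scores as reported. He should join the cheese labels, count distinct peptides per sample and compare types, treating the identities as putative.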